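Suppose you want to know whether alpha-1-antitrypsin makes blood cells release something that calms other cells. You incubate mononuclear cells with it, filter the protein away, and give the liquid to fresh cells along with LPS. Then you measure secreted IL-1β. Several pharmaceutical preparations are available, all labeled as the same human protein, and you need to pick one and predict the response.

You might think equal milligrams would give equal answers. But this protein has one cysteine, Cys232, which is often capped in a disulfide, and the filtrate's effect follows how much of it is free. Zemaira goes through a reducing step during purification, so much of its thiol is available, and you can hope to remove something like a third or a half of the IL-1β. With thiol-poor Prolastin, plan on roughly nothing. Changing the buffer leaves the cap on.

Could you choose whatever works against ATP-triggered release? You would choose backwards, because oxidized protein is the active form there.

So measure before you borrow an effect size. After buffer exchange, run a fluorescent thiol assay, subtract the blank, and divide by the protein's molarity. Four milligrams per milliliter is about 77 micromolar. Compare that ratio with an active lot, since nobody has validated a cutoff, and then pilot your own lot.

Remember that this association comes from few donors. You would test its cause by selectively blocking the thiol, and it tells you nothing about which product benefits patients.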